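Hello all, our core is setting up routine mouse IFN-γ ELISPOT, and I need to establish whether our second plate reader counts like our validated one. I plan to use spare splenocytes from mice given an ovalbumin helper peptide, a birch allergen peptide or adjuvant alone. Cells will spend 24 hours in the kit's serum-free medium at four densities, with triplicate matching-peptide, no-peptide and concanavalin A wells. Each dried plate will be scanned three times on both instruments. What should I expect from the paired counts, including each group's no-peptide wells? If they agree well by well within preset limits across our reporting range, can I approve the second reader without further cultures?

You should see peptide responses that rise roughly with cell number in the immunized groups, although the two peptides may differ considerably in strength. Adjuvant-only cells should stay near background with peptide, and concanavalin A should give crowded or confluent wells at the higher densities. No-peptide wells will probably hold zero to a handful of spots in all three groups, possibly more if the adjuvant has left cells activated. A higher background in one group wouldn't harm the comparison, because both instruments see the same spots.

The same holds for culture variation. Triplicates averaging 100 spots will scatter by about 10 from sampling alone, and further from pipetting, but that cancels when you compare each well with itself. Repeat scans should be much tighter, and will show how much of any difference between readers is simply scanning noise. Dried plates kept in the dark last for months, so fading over a few hours of scanning is negligible.

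Real disagreement is most likely at the extremes. In a no-peptide well, three spots against five is a large percentage difference caused by just two borderline objects, so your limits there should be in absolute counts. At several hundred spots per well, neighbours merge and the readers may split them differently. Your unstimulated wells, four densities and mitogen controls should sample both extremes, while the peptide wells supply realistic antigen-driven spot sizes and intensities. Weak responses could leave gaps, but your requirement for agreement across the reporting range already covers that.

If the paired counts meet your preset limits, there is little risk that you have missed a meaningful difference between the instruments. You can approve the second reader for this assay, with the settings you tested, without further cultures.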